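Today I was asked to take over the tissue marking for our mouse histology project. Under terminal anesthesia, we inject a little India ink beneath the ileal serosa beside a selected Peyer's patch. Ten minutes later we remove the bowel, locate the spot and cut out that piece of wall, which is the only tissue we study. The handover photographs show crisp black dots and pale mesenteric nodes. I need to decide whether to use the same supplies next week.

Those pale nodes make me pause, because I know when they would mean trouble. If I were trying to discover which node drains this bit of ileum, India ink would give me a false negative. It stays in the mouse subserosa without visible drainage, and graphite behaves likewise. For that job I would inject 10 µl of Chinese calligraphy ink, which keeps a small footprint and reaches the node in seconds. Evans or Chicago blue at 2% would wander too far for a clean assignment.

But we only collect the bowel wall. The ink has to show me where to cut ten minutes later, and nothing we measure depends on its entering a lymphatic. A deposit that stays put is exactly what I need, and the photographs show that we are getting one. The color of the nodes has no bearing on whether the marking worked.

I will keep the India ink and the current procedure. I will place a small bleb beside the patch, check that the dot is distinct and trim out the marked piece as usual.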